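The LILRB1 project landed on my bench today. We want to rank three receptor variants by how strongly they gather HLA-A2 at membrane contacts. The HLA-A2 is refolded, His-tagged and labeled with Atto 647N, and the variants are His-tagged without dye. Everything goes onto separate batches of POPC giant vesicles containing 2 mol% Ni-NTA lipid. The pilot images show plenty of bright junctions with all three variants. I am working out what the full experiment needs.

Ordinarily I would average all the bright junctions and assume that HLA-A2 stays uniform without a receptor. That assumption is unsafe, because class I molecules prepared this way can join vesicles and concentrate between them on their own. An inactive variant could look respectable.

So my first sample must be HLA-A2 alone, at exactly the loading used for the ranking. I'll start with 2 pmol per 1.6 µg lipid in 200 µl for 30 minutes. Each variant also gets its own well. CD2 alone will be my negative control, and CD2 vesicles plus CD58 vesicles my positive.

My measure is R = I(contact) / [I(free A) + I(free B)], using means with background removed. Two overlapping coats give 1, and a lipid dye should stay near that. I want means from at least three preparations.

For the ranking, I'll identify receptor vesicles with a distinct lipid dye and use only HLA–LILRB1 junctions, reporting HLA–HLA junctions alongside them.

Evidence for this self-binding comes from one laboratory, and its cause is unsettled, so I'll measure it for every refold.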